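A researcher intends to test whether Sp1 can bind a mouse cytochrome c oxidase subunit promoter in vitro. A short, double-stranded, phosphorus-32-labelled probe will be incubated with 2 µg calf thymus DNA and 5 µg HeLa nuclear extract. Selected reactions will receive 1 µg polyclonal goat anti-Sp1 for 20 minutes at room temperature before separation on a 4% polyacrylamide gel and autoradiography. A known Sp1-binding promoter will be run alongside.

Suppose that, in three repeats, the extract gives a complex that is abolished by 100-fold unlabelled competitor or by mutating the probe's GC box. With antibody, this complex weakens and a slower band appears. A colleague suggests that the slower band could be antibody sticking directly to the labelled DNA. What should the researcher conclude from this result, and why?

The obvious reading is that this is a supershift. Competition shows that binding is saturable, and loss of the complex on mutation shows that it depends on the GC box. Several Sp-family proteins recognise that sequence, so the antibody supplies the identification: by binding Sp1 on the probe, it makes a larger complex that migrates more slowly.

The colleague's explanation would undo this if the goat antibody bound enough free probe to make a band by itself. That would require appreciable DNA-binding activity, which is not expected of an antibody raised against a protein. It would also have to operate in the presence of 2 µg of calf thymus DNA. A typical reaction contains roughly a nanogram of probe or less, so the unlabelled carrier is in about a thousandfold or greater excess by mass. Any general stickiness towards DNA would be spent almost entirely on the carrier and would be invisible on the autoradiograph. To escape this competition, the antibody would need a strong preference for the probe's particular sequence, and nothing suggests that it has one.

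The behaviour of the original band also counts against the suggestion. Probe is normally in excess in these assays, so an antibody that captured a little free probe would add a band while leaving the original complex much as it was. Here that complex weakens as the slower band appears, in three repeats, as expected if one is being converted into the other. Any complex that remains may reflect incomplete antibody binding or another GC-box protein, such as Sp3.

The supershift interpretation therefore holds, and direct sticking of antibody to DNA is not a credible explanation under these conditions. The researcher should conclude that Sp1 in HeLa nuclear extract binds this mouse promoter sequence in vitro, and that binding depends on its GC box.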